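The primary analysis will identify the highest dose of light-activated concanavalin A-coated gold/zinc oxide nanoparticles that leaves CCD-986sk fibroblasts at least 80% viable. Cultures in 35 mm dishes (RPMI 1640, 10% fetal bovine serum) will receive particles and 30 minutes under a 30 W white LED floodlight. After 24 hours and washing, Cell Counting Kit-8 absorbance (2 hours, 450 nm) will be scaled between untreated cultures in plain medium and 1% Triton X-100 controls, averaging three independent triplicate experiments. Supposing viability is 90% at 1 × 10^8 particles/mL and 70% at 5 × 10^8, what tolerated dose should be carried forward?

Viability will be read against the 80% threshold, with untreated cultures defining 100% and Triton-treated cultures defining zero. On that scale, 1 × 10^8 particles/mL passes by ten percentage points and 5 × 10^8 fails by ten.

Because the reference cultures are untreated, any heating or photodamage from the floodlight will be counted in the measured toxicity. To change the decision, that contribution would have to be large enough to push an otherwise acceptable dose below the threshold. The lower dose limits how large it can be. Those dishes receive the same 30 minutes of light and remain 90% viable, so the lamp alone should cost no more than about 10%. Even assigning that entire loss to the lamp would raise the higher dose only to about 78% (70 divided by 90), which still fails. Moreover, the treatment being carried forward is particles plus illumination, so their combined effect is what the fibroblasts must tolerate. No correction for the light is needed.

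The true crossing point lies somewhere between the two concentrations, but the analysis selects the highest tested dose that passes, and no interpolated value will be substituted. The mean and spread of the three independent experiments will be reported for each concentration.

The tolerated dose to carry forward is 1 × 10^8 particles/mL, with 30 minutes of illumination under the same conditions.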